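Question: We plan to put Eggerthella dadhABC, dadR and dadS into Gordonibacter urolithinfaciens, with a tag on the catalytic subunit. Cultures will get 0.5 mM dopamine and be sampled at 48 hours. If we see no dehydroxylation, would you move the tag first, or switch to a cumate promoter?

Best answer: Look at what both options leave unchanged. Each transfers just those pieces of a system whose jobs are obvious. An enzyme can also rely on neighbours whose contribution nobody has recognised, and that reliance stays invisible until it is moved away from them.

Your insert separates the subunits from just such neighbours, so expect it to be inactive wherever the tag sits. You could spend months adjusting it and wrongly decide that Gordonibacter is unsuitable.

In this host, dopamine dehydroxylation requires dadhD (a helicase-domain protein), dadhE (a hypothetical protein), dadhF (a TorD-like chaperone), and dadhG and dadhH (membrane ferredoxins). They probably help to make, mature and supply electrons to the enzyme, although those roles are predictions. You couldn't have picked them by annotation, which would also have told you to keep the dispensable anchor, dadhC.

Rebuild around everything that dopamine induces at the locus, taking dadhA–I plus dadR and dadS with their own promoters. Use this cluster's accessory genes, since the catechin set won't stand in for them. Confirm m-tyramine by LC–MS/MS, as a tagged band can be inactive enzyme. If you still want cumate control afterwards, keep all the accessory genes transcribed and run the native construct beside it.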